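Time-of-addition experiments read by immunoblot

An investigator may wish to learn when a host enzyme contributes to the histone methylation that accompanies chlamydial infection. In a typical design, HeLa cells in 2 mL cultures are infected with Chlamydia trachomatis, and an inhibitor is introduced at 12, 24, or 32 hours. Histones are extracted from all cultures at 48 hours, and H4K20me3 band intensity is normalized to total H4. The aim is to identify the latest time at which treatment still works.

Most workers would first exchange the medium for a drug-containing batch at each time, with a matching vehicle exchange. Each pair is internally valid. However, renewal at 24 hours itself dampens late hypermethylation, perhaps by resupplying demethylase cofactors. The response available to inhibit may therefore differ between addition times, and a small drug effect could be mistaken for treatment coming too late.

It is better to keep every culture in its original medium. The required stock volume equals culture volume multiplied by final concentration, divided by the difference between stock and final concentrations. Thus 25 µM in 2 mL requires 5 µL of 10 mM stock. This is premixed with a little of the culture's own medium and returned, and vehicle is delivered likewise.

Undisturbed infected cultures are essential, because they alone define the full response. Vehicle lanes should match them, while cultures given only fresh medium reveal the cost of renewal, which is uncertain at other times. Every condition needs an uninfected counterpart and a measure of bacterial burden. Since blots average responding and nonresponding cells, parallel imaging of individual nuclei is advisable.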